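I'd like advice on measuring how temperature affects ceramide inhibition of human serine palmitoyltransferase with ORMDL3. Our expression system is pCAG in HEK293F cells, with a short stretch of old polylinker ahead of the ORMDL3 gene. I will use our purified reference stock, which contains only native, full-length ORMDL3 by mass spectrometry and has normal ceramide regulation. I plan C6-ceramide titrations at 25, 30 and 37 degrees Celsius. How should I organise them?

Go ahead with the stock you have. Bases left before the start codon matter when they change the protein. One 14-nucleotide remnant in this expression system gives mostly an apparently N-terminally shortened ORMDL3, and the purified complex then fails to respond to ceramide. Your stock is native, full-length and normally regulated, so that problem is absent and recloning would add nothing.

Use aliquots of the same stock for all three temperatures. Adjust the buffer pH at each temperature, let the mixtures equilibrate, and run a short time course to find an interval in which product accumulates linearly. Keep substrate, detergent and solvent concentrations constant across the ceramide series, and include vehicle and no-enzyme controls.

Subtract the blank, then divide each rate by the vehicle rate at the same temperature. Fit the midpoint and the plateau separately, leaving the plateau free, because even saturating C6-ceramide normally inhibits this complex by only a little over half. Repeat the titrations on separate days, and compare both fitted values, with their confidence intervals, across temperatures.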